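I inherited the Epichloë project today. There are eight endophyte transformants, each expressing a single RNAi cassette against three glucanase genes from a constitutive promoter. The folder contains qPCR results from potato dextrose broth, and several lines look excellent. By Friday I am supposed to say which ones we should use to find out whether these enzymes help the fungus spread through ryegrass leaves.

Spread will be scored in ryegrass, so I need RNA from ryegrass before choosing. Genes suppressed in broth could rebound there, even above wild type, whatever promoter drives the cassette. I don't know whether this endophyte behaves that way. I'll inoculate plants with all eight, wild type and an empty-vector strain, then sample early and established colonization in biological triplicate. Each glucanase gets its own comparison with stage-matched wild type, normalized to fungal references. I'll keep independent lines with all three down. If one gene always escapes, we redesign or claim less.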